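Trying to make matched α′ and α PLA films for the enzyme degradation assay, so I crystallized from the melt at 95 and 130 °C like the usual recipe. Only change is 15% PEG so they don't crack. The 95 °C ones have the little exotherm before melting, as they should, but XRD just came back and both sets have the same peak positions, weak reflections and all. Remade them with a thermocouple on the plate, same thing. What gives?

Most likely both sets are α. PEG increases chain mobility and shifts the α′ to α crossover downward, so 95 °C can give α even though it gives α′ in neat PLA. Trust the XRD over the exotherm. A little α′ can grow during the DSC scan itself, with no cold crystallization peak, then convert to α just before melting. Imperfect α recrystallizing can look similar. Your thermocouple has already cleared the plate.

To confirm, look for the α pattern with Cu Kα: strong peaks near 16.7° and 19.1°, and weak ones near 12.5° and 22.3°. In α′ the strong peaks sit about 0.2 to 0.3° lower and most weak ones vanish.

Next, try small pieces at 60, 70 and 80 °C. Quench from the melt first so they don't crystallize on the way down, hold for a few hours, and choose the warmest condition that gives α′ by XRD. Check by DSC that no cold crystallization remains. If all still give α, reduce the PEG to about 5% in both sets, or drop it and cast thinner films to limit cracking.

Dropping it may suit the assay better anyway, because PEG leaches into buffer, which looks like degradation by mass loss and can open pores. If you keep it, presoak the films, recheck the XRD and run enzyme-free blanks for each set. Compare crystallinity too, since it can outweigh the effect of crystal form. Choose each set's reference enthalpy from its XRD form, because treating α as α′ overstates crystallinity.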